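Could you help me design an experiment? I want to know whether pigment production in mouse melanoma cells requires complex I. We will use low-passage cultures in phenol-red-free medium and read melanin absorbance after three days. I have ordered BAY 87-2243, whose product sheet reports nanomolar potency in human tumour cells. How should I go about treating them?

Look at where that potency was measured. Any figure for effectiveness includes the susceptibility of the test cells, and it overpromises for less susceptible ones. Gene delivery has the same problem: a vector dose calibrated on cells with its preferred receptor barely reaches cells bearing only the alternative.

Your product sheet is that calibration, and your melanoma is the unfamiliar recipient. A nanomolar treatment would probably leave complex I running, and unchanged pigment would wrongly suggest that it is dispensable. A binding-site difference may be responsible, though that is unproven.

These doses can miss by a hundredfold or more between models, so find your own. Take the drug up to at least 20 µM in an oxygen consumption assay. Follow it with oligomycin, separately titrated FCCP, and rotenone plus antimycin A. You want the lowest dose at which the FCCP rate falls to the final background. Don't reject it for being micromolar. Give it to NDUFS3 knockouts for 72 hours with pyruvate and uridine, and treat any growth inhibition there as off-target.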